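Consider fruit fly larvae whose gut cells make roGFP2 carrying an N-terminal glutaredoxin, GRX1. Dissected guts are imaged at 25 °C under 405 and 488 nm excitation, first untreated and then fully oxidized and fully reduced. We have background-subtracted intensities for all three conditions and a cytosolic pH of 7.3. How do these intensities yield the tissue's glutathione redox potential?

Let x be the oxidized fraction and k the oxidized-to-reduced brightness ratio at 488 nm. Emission from the two states adds, so the 405/488 ratio is

R = [(1 − x)Rred + xkRox]/[(1 − x) + xk],

where Rred and Rox are the endpoint ratios. Rearranging gives

x/(1 − x) = (R − Rred)/[k(Rox − R)].

At equilibrium, sensor and glutathione share one potential. For an exchange of two electrons and two protons,

E = E°′ + 12.85 ln[x/(1 − x)] − 59.16(pH − 7),

in millivolts, usable for x between roughly 0.1 and 0.9.

The images cannot supply E°′, and any error in it passes straight into E. It expresses the disulfide's stability in the whole protein. Catalysis leaves that unchanged, but covalently adding a domain need not. We therefore insert the GRX1-roGFP2 value, about −290 mV. A half-oxidized gut then lies at −308 mV, whereas the conventional −280 mV would give −298 mV.

This shift is thinly documented and its mechanism unproven. To test it, titrate fused and unfused proteins together in DTT redox buffers at pH 7.0. Each midpoint is the potential at which x equals 0.5.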